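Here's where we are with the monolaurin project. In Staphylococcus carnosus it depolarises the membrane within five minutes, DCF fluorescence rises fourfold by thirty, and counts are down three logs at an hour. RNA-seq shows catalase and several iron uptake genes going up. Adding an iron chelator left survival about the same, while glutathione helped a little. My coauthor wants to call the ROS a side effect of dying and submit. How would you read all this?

Your coauthor is probably right, but I would write "consistent with a secondary response to membrane damage". Depolarisation comes first, but the chelator result is inconclusive so far. The transcripts suggest peroxide stress or disturbed iron regulation without showing lethality, DCF is sensitive to dye loading, and glutathione's effect is small and nonspecific.

I would do three quick checks before submitting.

1. Confirm that your chelator lowers the radical signal during monolaurin treatment, ideally using hydroxyphenyl fluorescein and flow cytometry. Protection against peroxide is not enough, since in E. coli dipyridyl can raise both signal and killing with a membrane-active compound. That varies between compounds and may not apply to your system.
2. Count survivors at 5, 15 and 30 minutes, plating with and without catalase. Killing before the DCF rise, without catalase rescue, supports your coauthor.
3. Compare killing anaerobically, including recovery, allowing for slower growth.

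If killing persists without oxygen and catalase gives no rescue, submit, saying that ROS are not required. If either protects substantially, describe ROS as a possible amplifier of membrane injury.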